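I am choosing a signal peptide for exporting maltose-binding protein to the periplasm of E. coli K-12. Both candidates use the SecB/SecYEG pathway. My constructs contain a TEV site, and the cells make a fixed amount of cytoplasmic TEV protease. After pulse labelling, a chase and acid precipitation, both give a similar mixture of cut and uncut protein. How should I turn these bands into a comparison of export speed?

Most people would start by comparing uncut-to-cut ratios, and here that is correct. Such ratios mislead when protease can accompany folded cargo across a membrane and keep cutting, as probably happens in peroxisomes. You would then need to locate the severed fragment. SecYEG only passes unfolded chains, so TEV protease stays behind and exported protein is safe. Correct each band for its number of labelled residues, then divide uncut protein by one cleavage product to estimate k_export/k_cut. Similar ratios mean that your peptides get cargo out of the protease's reach about equally fast.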